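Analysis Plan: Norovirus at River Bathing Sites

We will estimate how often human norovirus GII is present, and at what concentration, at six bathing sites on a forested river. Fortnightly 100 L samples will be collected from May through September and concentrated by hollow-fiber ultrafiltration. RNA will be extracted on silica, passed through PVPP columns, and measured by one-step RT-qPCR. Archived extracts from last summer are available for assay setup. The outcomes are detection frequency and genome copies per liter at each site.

T4 gene 32 protein (gp32) will be added to the reaction mix at a final 25 ng/µL, together with non-acetylated BSA at 400 ng/µL. Humic compounds can persist through both cleanup stages and produce low counts or false negatives. The customary BSA supplement may offer almost no relief, while gp32 can improve signal by well over tenfold in strongly affected extracts. It is thought to act during reverse transcription.

Preparation. Each 25 µL reaction will contain 5 µL of template, 0.0625 µL of 10 mg/mL gp32, and 0.5 µL of 20 mg/mL BSA, with the proteins dispensed through the bulk master mix. Standards will share this mix. Betaine and GC-rich enhancers are excluded because they risk reaction failure.

Local verification. Evidence for this formulation is sparse, and findings differ among laboratories, so the analyst will test it before sampling begins. GII RNA will be spiked into clean water and the most inhibitory archived extracts. Four conditions (unsupplemented, BSA, gp32, and both) will be run in triplicate on a single plate.

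Selection. Delay is defined as ΔCt = Ct(spiked extract) − Ct(spiked water), after accounting for native GII. Suppression will be estimated as (1 + E)^ΔCt, where E is fractional amplification efficiency. The condition with the fewest failed wells and least delay will be fixed for the season.

Sample acceptance. Every extract, regardless of water clarity, will have its own GII spike control. Murine norovirus will not serve this purpose, as it can be much less affected. Extracts delayed by more than two cycles will be diluted or repurified and measured again. Dilution is the fallback because a tenfold step forfeits about 3.3 cycles.

Reporting. Concentrations will come from accepted reactions, adjusted for dilution. Negatives with unresolved inhibition will be listed by site as inconclusive and will not count as nondetections.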